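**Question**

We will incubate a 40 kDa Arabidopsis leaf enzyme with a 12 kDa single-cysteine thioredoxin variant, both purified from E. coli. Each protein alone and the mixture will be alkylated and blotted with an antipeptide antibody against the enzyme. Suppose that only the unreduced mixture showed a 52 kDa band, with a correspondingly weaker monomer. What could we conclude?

**Model answer**

The assignment depends on mobility, which can mislead when another species runs at the same place and is taken for the expected product. In leaf extracts, the Rubisco large subunit runs at 50–55 kDa and can give more nonspecific signal without reductant, imitating just such a complex.

That explanation requires Rubisco in the sample. Although the enzyme is a leaf protein, both components come from E. coli, which makes no Rubisco.

The usual reading therefore stands. The band needs both proteins, matches their combined mass, forms at the monomer's expense and disappears on reduction. We could conclude that the enzyme and the thioredoxin variant form a disulfide-linked complex in vitro, and proceed to identify the enzyme cysteine involved.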